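Blood extracts shaken with dichloromethane read low in an enzyme assay for oxidised glutathione. Traces of solvent probably stay in the sample and slow the enzyme, while untreated standards run at full speed.

Similarly, the preservative thimerosal follows a vaccine onto an antibody test plate and weakens the signal, possibly by damaging the reagents. Since weak signal there means more antigen, potency can be overstated. Both samples bring along something that their standards lack.

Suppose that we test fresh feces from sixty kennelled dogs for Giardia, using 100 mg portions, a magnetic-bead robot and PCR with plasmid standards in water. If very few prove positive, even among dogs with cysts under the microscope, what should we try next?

Here too, a crude sample meets a reaction calibrated on a clean one, and whatever survives preparation can hamper detection. Fecal residue corresponds to solvent or preservative, and the polymerase to the assay reagents, so carriers could be missed. Matching the standards, as in the vaccine test, cannot recover a vanished signal.

In cats, direct bead extraction can leave nearly every sample inhibited, and a solvent wash recovers three to four cycles. For dogs this needs testing. In a hood, shake 100 mg with 1 mL of 2:1 chloroform:methanol, centrifuge, and extract the solids after drying at 40°C. Compare washed and unwashed portions, adopting the wash if spiked control DNA amplifies earlier and known positives amplify no later.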